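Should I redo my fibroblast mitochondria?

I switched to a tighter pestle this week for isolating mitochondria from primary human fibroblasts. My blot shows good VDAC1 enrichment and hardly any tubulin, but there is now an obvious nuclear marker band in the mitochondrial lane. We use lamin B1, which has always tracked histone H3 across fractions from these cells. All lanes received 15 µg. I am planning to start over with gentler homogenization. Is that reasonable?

Yes, treat this as nuclear contamination and go ahead.

The time to doubt such a band is when the marker has a mitochondrial pool of its own. That happens with the transcription factors c-Jun and Jun-D in some human cells, where a clean preparation can look dirty however often it is spun. You are using a structural protein of the nuclear lamina, and you already know that it follows H3 in your fibroblasts. There is no reason to change markers. The tighter pestle probably broke some nuclei into pieces that escaped the clearing spin.

Return to the old pestle or use fewer strokes. Bring down the nuclei at about 720 × g for 7 minutes, and transfer just the top 70% of the liquid so that you leave the loose sediment undisturbed. Collect the mitochondria with 12 minutes at 10,000 × g.

Then repeat your usual blot. You want lamin B1 to be strong in the nuclear lane and essentially gone from the mitochondrial lane, with VDAC1 and tubulin looking as they do now.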